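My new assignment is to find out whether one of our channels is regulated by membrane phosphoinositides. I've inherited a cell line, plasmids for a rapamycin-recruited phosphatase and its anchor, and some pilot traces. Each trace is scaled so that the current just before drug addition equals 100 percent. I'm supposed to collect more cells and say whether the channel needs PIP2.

First I must compare unscaled, drug-free current density between cells with the live enzyme and cells with a dead version, both with anchor. Rapamycin only relocates a phosphatase that is already working. Pseudojanin plus anchor can leave a very sensitive channel, such as KCNQ1/KCNE1, with almost no current, and these plots would still call that 100 percent.

I'll let fluorescence decide which cells count, since rejecting weak currents would throw away the evidence. About twenty per group should do, all measured at the same time after break-in. After dividing by capacitance, I'll work out the missing fraction at each voltage as 1 − (mean live density / mean dead density). Cells with only the channel will tell me whether my dead control is harmless.

I may find nothing missing. Some channels are spared and published experience is mixed, which is why I have to look for myself. In that case I'll add rapamycin and judge the ratios against dead controls followed for equally long. If current is missing, I'll state how much, and describe any drug response as belonging to the remainder.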